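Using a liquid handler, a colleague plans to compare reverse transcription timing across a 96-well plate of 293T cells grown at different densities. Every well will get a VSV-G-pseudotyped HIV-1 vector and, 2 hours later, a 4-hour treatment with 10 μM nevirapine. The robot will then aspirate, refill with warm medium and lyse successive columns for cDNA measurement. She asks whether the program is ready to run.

The program needs a trial plate first. A robot can refill wells simultaneously, but after this treatment cDNA synthesis stays suppressed beyond the refill, reversible though the inhibitor is. Her time axis would start from a release she has not observed.

On the trial plate, she should program one aspirate-and-refill cycle for some wells and several wash cycles for others. Additional wells should remain untreated or retain nevirapine throughout. She should lyse wells from each group 0, 2 and 4 hours after the exchange and run late-cDNA qPCR. The useful sign is when copies pull away from the continuously treated wells, because decaying particles may limit the eventual total.

Extra cycles could help if residual drug is responsible, but both the cause and the benefit of washing are open questions.

She should approve the current program if both groups resume promptly, or add cycles if only the washed group does. Failing both, she should run another trial plate with a shorter treatment or a lower dose verified to block sufficiently.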